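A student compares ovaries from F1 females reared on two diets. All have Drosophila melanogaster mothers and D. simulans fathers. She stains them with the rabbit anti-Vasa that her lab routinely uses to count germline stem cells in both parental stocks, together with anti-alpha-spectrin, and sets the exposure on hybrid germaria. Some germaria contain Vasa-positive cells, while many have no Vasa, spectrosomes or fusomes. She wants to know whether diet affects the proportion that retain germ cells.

Question 1. When can Vasa staining exaggerate germ cell loss in this cross?

It can do so when the antibody is specific to the melanogaster protein, as the DSHB rat monoclonal is. Limited evidence indicates that only simulans Vasa is detectable in hybrid germaria and the youngest egg chambers, so such a reagent can leave resident germ cells invisible.

Question 2. Does that concern affect her slides?

It does not. Her rabbit antibody already labels stem cells in both parental species, so it will reveal early germ cells whichever allele they express. Her exposure suits hybrid tissue, and the absence of spectrosomes and fusomes supports the negatives independently. She can accept those germaria as empty without restaining. Extensive real depletion is expected in these females.

Question 3. How should she compare the diets?

She should count as planned, calculating each female's occupied germaria as a fraction of all those scored. She then compares the groups across replicate vials, applies the same rule for choosing ovaries to both, and reports that rule along with her antibody.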